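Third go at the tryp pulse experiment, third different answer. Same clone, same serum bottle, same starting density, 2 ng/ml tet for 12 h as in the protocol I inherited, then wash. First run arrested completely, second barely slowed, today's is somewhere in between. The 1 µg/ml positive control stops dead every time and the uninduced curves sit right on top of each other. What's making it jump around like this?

My bet is that 2 ng/ml tetracycline sits on the steep part of your clone's dose response, where small differences in active drug give very different knockdowns. The 1 µg/ml control is so far above saturation that it would work even with a mostly degraded stock.

Try doxycycline instead, starting around 0.3 ng/ml for bloodstream forms. It is more stable and more potent, yet so low a dose can still wash out well enough for recovery. It may arrest more consistently, but that isn't certain for every line, so compare the two.

These are the likely sources of variation, in order:

1. The delivered dose is changing, because tetracycline decays in light and dilute solution, and tiny volumes pipette badly. For either drug, make a fresh stock, freeze single-use aliquots in the dark, and dilute serially on the day, transferring at least 10 µl.
2. Twelve hours may only just deplete the protein enough to cause arrest. Keep the timing exact, and try a longer pulse if a saturating dose also varies.
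3. Washing may differ between runs, though this matters more at higher doses. Standardise on three 10 ml washes and a new flask.

Next time, split one culture and pulse duplicates with doxycycline at 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml and fresh tetracycline at 1, 2, 5, 10, 20 and 50 ng/ml, adding 2 ng/ml from the old stock for comparison. Measure knockdown at washout and follow growth. Variable knockdown points to dosing, while equal knockdown with different outcomes points to timing or washing.

Adopt the lowest dose that matches your positive control in every repeat, since any excess adds carryover. Confirm that it washes out, and adjust severity through pulse length.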